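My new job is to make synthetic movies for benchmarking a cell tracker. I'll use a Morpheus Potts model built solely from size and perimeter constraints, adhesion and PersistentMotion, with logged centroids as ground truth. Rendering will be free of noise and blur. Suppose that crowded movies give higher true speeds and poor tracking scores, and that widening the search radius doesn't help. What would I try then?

Image quality is the usual suspect, but these frames will have neither noise nor blur. What I notice instead is that my reference assumes whole objects, while its generator only keeps track of labels. Labelled material can scatter when forced against an obstacle, and still have a perfectly respectable average position.

Here, propelled cells could be breaking into islands and threading through their neighbours. That would probably explain the extra speed, and I would be failing the tracker for losing cells that move as no real cell does.

I should examine the generator first, since faster movement in a Potts crowd can become slower movement once connectivity is required. I'll display each cell in its own colour and tally the cells with several components at each density, discounting cuts made by periodic borders. Then I'll regenerate all densities with ConnectivityConstraint on and everything else fixed, checking afterwards that isolated cells remain realistically motile. If the fragments and the speed-up disappear together, I'll discard the original movies and score the tracker on the new ones.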